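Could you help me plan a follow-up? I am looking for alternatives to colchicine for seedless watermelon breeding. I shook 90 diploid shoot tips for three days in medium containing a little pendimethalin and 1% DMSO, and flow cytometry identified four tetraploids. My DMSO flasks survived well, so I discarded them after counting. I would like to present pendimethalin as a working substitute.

First repeat the experiment, and this time measure ploidy in the DMSO group. Shaking with solvent alone can produce tetraploids, so your four may owe nothing to pendimethalin. How often this happens in watermelon needs checking, and good survival cannot tell you.

Run equal groups together, identical except for the drug, and screen one shoot per survivor, aiming for at least 60 each. Subtract the control's tetraploid yield from the treated yield, with a confidence interval and Fisher's exact test. Claim activity only for a clear excess. Meanwhile, describe its contribution as unknown.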